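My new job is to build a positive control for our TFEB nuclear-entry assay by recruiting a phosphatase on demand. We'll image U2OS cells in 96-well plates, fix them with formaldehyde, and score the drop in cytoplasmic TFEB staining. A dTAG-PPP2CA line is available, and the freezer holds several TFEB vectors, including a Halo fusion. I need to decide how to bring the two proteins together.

Whatever I choose will bind the protein being scored, and success will be read as a signal going down. That combination is risky, since a binding compound can reduce the supply of its target quite apart from the job it was designed for. A cell with less TFEB overall has a dimmer cytoplasm, which our analysis would call nuclear entry. I could end up calibrating every plate against protein loss.

The Halo vector would invite exactly this. TFEB-Halo is depleted dose-dependently by the chloroalkane bridges PhosTAC7 and HDPIC, with no detectable dephosphorylation. I couldn't have predicted that from the chemistry, and the cause remains open. Nor is the enzyme unsuitable, since it strips phosphate from TFEB quickly through the non-covalent bromoTAG-dTAG bridge BDPIC. It is the combination of target, tag and ligand that has to be proved.

So I'll make bromoTAG-TFEB and do blots before any imaging. I'll need companion lines with inactive H118Q and with dTAG alone, transduced to similar expression. All three get a two-hour BDPIC series including 100 nM. I'll record total TFEB against a loading control, and look separately for faster migration that needs both drug and working enzyme. Once a dose shifts TFEB without depleting it, I'll take it to the plates and confirm that nuclear staining actually rises.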